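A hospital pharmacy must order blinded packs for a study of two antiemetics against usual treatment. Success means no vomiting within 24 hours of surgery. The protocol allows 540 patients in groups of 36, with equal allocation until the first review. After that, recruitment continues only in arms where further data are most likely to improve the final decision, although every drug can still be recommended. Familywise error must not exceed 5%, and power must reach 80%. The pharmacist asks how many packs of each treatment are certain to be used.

Most people would divide the first group by three and answer twelve, assuming that a fixed total and one final analysis protect the error rate. However, dropping arms by expected loss that early can push false positives above target. The probable cause is that a drug can leave recruitment on a lucky streak, which later patients never correct. The order therefore depends on finding a safe first review.

Start by simulating all 540 patients without reviews. If power is inadequate or there is no spare type I error, revise the size or margin. Now switch on dropping, hold the total fixed and give all arms the same success rate. Move the first review back 36 patients at a time until no more than 5% of runs recommend either drug. Confirm power under the anticipated benefit.

If early stopping is wanted, choose its threshold afterwards, taking the largest that preserves both targets. Validate with new simulations. The guaranteed use per treatment is the validated first-stage size divided by three, and later resupply must allow for unequal arms.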